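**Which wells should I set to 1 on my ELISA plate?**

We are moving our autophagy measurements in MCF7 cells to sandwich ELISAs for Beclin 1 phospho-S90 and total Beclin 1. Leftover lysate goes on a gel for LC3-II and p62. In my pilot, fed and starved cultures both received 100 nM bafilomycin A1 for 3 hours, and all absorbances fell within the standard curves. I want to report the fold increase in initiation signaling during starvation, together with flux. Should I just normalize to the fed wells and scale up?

**Best answer**

Add cultures without bafilomycin first, and take your starvation result from those. Your dose can raise Beclin 1 S90 phosphorylation in fed cells, apparently because inhibiting the vacuolar ATPase generates reactive oxygen species. This happens before lysis, so it affects an ELISA just as it does a blot. Setting your current fed wells to 1 could hide much of the response.

1. Set up four groups: fed, starved, fed plus drug, and starved plus drug. Match the vehicle throughout.

2. For every lysate, calculate P = phospho-S90/total Beclin 1. **Your starvation result is P(starved)/P(fed), both without drug.**

3. Report P(fed plus drug)/P(fed) separately as the drug's own effect. Expect all three treated or starved groups to exceed untreated fed cells, but do not assume that they match or that the effects add.

4. Pretreat extra fed cultures with 5 mM N-acetylcysteine for 1 hour, then incubate with or without bafilomycin. If the drug-induced rise disappears, that supports an oxidative cause. Keep these cultures out of your main comparison, because antioxidants can change autophagy too.

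5. Get flux from the gel by subtracting loading-normalized LC3-II without drug from that with drug, within each medium. Mimicking S90 phosphorylation increases basal autophagy, so the drug might inflate fed flux, though that has not been shown. Check for agreement with p62 loss in the drug-free samples.

6. If the drug raises P about as much as starvation does, try shorter exposures. Pick one that still builds up LC3-II while barely moving P.

7. If you doubt the signal's identity, test the S90A mutant, which cannot be phosphorylated there, ideally in cells lacking endogenous Beclin 1.

The evidence is qualitative and the oxidative mechanism only lightly supported, so rely on your own measured fold change. If you switch lysosomal inhibitors, test the replacement in fed cells before trusting it.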